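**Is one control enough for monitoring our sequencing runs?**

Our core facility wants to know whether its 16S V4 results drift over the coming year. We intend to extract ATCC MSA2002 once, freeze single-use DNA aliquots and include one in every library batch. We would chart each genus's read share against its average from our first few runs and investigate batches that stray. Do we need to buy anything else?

**Best answer:** No, that will do. A second supplier's mock matters when you rank extraction kits against an expected composition. Some MSA2002 material yields far too much *Bacillus* in V4 data across kits, so scoring against it alone can make sound methods look bad.

Your reference, however, is your own earlier runs of the same extract. Any excess in that DNA is present in both the baseline and every later aliquot, so it cannot appear as drift. Mix the extract well, freeze enough for the year and start your chart with that one control.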